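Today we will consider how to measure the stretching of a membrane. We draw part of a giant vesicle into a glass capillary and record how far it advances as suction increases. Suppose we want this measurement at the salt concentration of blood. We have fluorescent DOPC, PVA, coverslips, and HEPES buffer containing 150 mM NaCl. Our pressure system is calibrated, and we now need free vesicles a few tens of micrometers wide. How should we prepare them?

The decisive step is to lift the vesicles off a sparse lipid film with gentle flow. You might expect a tap on the chamber to do the job, and in dilute buffer it does, because the vesicles are separate, closed spheres. At our salt concentration, they develop as crowded hemispheres anchored to the film, and a tap brings them away in packed bunches. Why salt does this remains unproven. Sonication is no rescue, since even seconds of it leave smaller vesicles with debris and internal tubules, all poor material for mechanics.

Begin by plasma cleaning the glass. Spin coat it with 5% PVA, molecular weight around 145,000, and dry it at 50°C for half an hour.

Next comes the lipid, spread evenly and sparingly so that the vesicles grow apart. Aim for 1.3 µg per square centimeter. On a circle 22 mm wide, that means 5 µl of a 1 mg/ml solution. Give it at least two hours under vacuum, add 1 ml of buffer, and wait about an hour at room temperature.

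Now focus on the film, and then a few micrometers higher, to see whether you have packed domes or separate spheres. Take care not to knock anything. Hold a pipette just above the surface and gently draw 200 µl in and out. Using a cut tip, move the suspension to a chamber that has had five minutes with 3 mg/ml beta-casein, which keeps vesicles from bursting on the glass.

That chamber is where you judge success. You want lone, unblemished vesicles of roughly 10–100 µm. Bunches call for less lipid and fewer knocks, while small or tubulated vesicles call for a lighter hand. The evidence is qualitative imaging of DOPC, without measured yields, so let your own images guide the final loading.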